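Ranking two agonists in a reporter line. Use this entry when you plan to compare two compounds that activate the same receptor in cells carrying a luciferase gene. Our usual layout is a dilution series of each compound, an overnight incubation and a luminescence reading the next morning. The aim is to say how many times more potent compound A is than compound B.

1. Prepare full curves for both an early and a late reading, such as 8 and 24 hours. Luciferase accumulates, so an overnight ratio may hold only at that hour. In THP-1 interferon reporter cells, diABZI-3's lead over SR-717 grows about 70-fold across this interval.
2. Extend the dilutions to allow a 100-fold shift, and confirm both plateaus at each reading. A truncated curve gives an unreliable EC50.
3. Run three independent experiments, calculate R = EC50_B / EC50_A at each time, and test whether log R changes. Replication separates drift from scatter.
4. If R moves, add a later reading to see whether it settles.
5. Only then compare onset, since a slower start may contribute. Following an upstream marker over 0.5–6 hours at each compound's EC80 could reveal a lag. Record which reading defined those doses. Their concentrations can differ greatly, so a lag alone does not implicate binding mode.
6. Write the hour beside every ratio. Quote one value for the interval only if the ratios agree within error.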